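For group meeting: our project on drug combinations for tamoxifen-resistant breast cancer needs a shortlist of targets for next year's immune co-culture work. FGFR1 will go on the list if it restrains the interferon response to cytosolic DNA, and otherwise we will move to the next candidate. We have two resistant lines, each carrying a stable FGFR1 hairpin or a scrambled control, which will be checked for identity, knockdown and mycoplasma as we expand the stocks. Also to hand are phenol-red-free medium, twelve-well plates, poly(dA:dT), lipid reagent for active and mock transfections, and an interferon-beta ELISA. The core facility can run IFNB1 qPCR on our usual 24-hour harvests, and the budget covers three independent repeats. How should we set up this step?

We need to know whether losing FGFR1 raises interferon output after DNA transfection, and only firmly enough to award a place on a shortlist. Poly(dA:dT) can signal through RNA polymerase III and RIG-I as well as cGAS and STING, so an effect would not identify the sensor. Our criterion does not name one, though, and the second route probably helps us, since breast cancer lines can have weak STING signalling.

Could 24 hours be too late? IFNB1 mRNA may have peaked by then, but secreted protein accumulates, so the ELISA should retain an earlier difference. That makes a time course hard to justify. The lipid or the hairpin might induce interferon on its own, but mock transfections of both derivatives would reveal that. Identity and mycoplasma can be settled while we expand the stocks, but will the knockdown measured then still hold at harvest? If it faded, we would be comparing nearly equivalent cells, and three tight repeats could wrongly eliminate FGFR1.

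Nothing in our plan predicts such fading. However, FGFR1 transcript has been found experimentally to return in hairpin cells after a day of poly(dA:dT), sometimes completely, while control cells stayed steady. Those observations are limited and the mechanism is unsettled, but one extra primer pair would reveal it.

We will give both lines, with hairpin or scrambled control, active or mock transfections in three independent repeats. At 24 hours we will collect medium for ELISA and measure FGFR1 beside IFNB1 in the same RNA from all four groups. FGFR1 makes the list if knockdown consistently enhances induction. We will drop it on a null only if stimulated cells remain depleted. If the transcript rebounds, the null is inconclusive and we will retest with an acute FGFR inhibitor.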